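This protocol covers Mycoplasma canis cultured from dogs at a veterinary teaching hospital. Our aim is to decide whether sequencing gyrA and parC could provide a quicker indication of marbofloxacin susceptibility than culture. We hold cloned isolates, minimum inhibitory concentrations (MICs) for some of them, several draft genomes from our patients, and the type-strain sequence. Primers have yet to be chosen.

We will inventory the target genes before designing any primers. In the cattle species M. bovirhinis, Japanese isolates commonly carry a divergent homolog, parC′, which often bears the only Ser80 substitution. Type-strain primers then return convincing wild-type parC sequence from isolates with low susceptibility. We do not know whether our canine isolates have anything comparable.

Each patient-derived genome will be queried with ParC by tblastn under genetic code 4. Distant matches will be retained and distinguished from GyrA. Since a few agreeing genomes cannot exclude another copy, we will also sequence the genome of any isolate with a high MIC but wild-type or unamplifiable parC.

We will design one 450–550 bp assay for gyrA and one for each parC homolog found, covering GyrA codons 70–90 and ParC codons 67–87 in E. coli numbering. Primers will terminate at homolog-specific bases, and product sequencing will confirm specificity. Every isolate will receive every assay.

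An isolate will be recorded as ParC wild type only if all its copies are. The bovine rule, a GyrA Ser83 change plus a Ser80 change in either homolog, rests on association and may not transfer. We will test it against our own MICs before issuing predictions.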